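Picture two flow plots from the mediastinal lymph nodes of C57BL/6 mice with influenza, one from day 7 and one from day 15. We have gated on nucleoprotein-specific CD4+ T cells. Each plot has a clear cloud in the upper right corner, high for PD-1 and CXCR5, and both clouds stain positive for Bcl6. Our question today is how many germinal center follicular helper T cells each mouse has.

Notice the first date. On day 7, germinal centers have yet to form. Expect that corner to hold about as much Bcl6 as the intermediate PD-1+ CXCR5+ cells, and far more once germinal centers mature. The word "positive" covers both levels. So use the same gates on both plots, compare mean Bcl6 fluorescence, and look for germinal center B cells and GL7+ IgD-negative areas. Count the corner only when germinal centers exist and its Bcl6 clearly exceeds intermediate. Other laboratories have had mixed results, so test this in your own mice.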